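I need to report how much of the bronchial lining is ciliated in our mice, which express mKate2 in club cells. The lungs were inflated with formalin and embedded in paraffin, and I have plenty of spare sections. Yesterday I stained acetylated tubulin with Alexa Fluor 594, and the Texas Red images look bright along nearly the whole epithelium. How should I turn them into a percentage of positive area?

Thresholding these images would probably count club cells as ciliated area. Their mKate2 can stay fluorescent through formalin, paraffin and dewaxing, and it passes the same filters as Alexa Fluor 594.

Survival has only been described qualitatively, so check your blocks. Mount dewaxed reporter-positive and matched reporter-negative sections with just DAPI, and compare them at identical settings. Extra red cell bodies indicate mKate2.

Stain spare sections with Alexa Fluor 647, exciting near 640 nm. Once the reporter-only section reads almost zero in that channel, divide thresholded area by epithelial area and multiply by 100.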